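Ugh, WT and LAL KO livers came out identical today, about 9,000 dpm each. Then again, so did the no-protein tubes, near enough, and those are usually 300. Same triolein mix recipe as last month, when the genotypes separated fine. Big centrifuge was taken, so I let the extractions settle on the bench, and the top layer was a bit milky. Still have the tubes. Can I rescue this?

Probably, yes. The milky top layer and high blanks point to unhydrolysed triolein carried over in droplets, swamping the genotype difference.

1. Vortex the tubes and spin at about 1,000 g for 15 minutes at room temperature. A microfuge with solvent-compatible tubes also works.
2. If the top layer is still cloudy, spin longer.
3. Count a fresh aliquot, staying well clear of the interface and correcting for any change in aliquot volume.

If the blanks return to around 300, the comparison should be usable, though I'd repeat it for publication. If they stay high despite clear phases, check that the extraction buffer is near pH 10.5, then extract some unincubated substrate. High counts there suggest free oleate in the label, which needs repurifying or replacing.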